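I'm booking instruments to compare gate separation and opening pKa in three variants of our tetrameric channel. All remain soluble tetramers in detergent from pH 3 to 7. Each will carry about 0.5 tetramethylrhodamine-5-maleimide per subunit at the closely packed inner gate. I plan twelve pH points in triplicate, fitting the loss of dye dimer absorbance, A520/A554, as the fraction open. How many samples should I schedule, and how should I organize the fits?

Subunits falling apart in acid would ordinarily be my first question, but yours stay assembled across the range.

Your sample count does rest on treating a contact between tightly anchored probes as a ruler. Such contacts form only when the partners can swivel into register. A structure that becomes more flexible as it spreads can make more of them, and the change needn't keep pace with the spreading.

At this sort of gate, expect that the dimer band may grow on opening, probably because the closed helices keep these short-linked dyes from stacking. Its midpoint also need not match that of opening. Your fits could give both an inverted curve and a misplaced pKa, however many replicates you ran.

Build the booking around anisotropy, which rises as separation reduces homo-FRET between the dyes. Add a preparation of each variant at 0.05–0.1 dye per subunit, whose anisotropy should remain nearly flat. That takes you from 108 samples to 216. Reserve lifetime measurements as well, to check that the mean holds constant across pH and labelling, because quenching could mimic separation.

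Fit separate sigmoids to anisotropy and absorbance, and compare their midpoints with functional data. Report the anisotropy pKa for gate separation, and present A520/A554 as an empirical state marker that is sensitive to both dye orientation and spacing.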